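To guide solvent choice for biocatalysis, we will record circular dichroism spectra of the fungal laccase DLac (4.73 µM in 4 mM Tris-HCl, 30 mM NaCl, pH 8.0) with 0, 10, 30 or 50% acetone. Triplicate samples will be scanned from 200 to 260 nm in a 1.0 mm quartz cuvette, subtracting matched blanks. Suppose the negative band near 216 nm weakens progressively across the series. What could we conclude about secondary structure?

The signal begins with the peptide backbone. I estimate roughly 0.3 mg/mL of laccase, which suits a 1 mm cell, and a negative band near 216 nm fits its β-rich fold. This dilute buffer should transmit adequately there.

When acetone is added, the protein could stay folded, unfold or aggregate. Acetone is a protein precipitant, so at 30–50% some could settle or remain in the mixing tube. Losing a fifth would weaken the band by a fifth without any change in the remaining protein's structure, and I cannot assume such losses are small.

Next, the light carrying the signal must get through the solvent. By volume, 10, 30 and 50% acetone are about 1.4, 4.1 and 6.8 M. Taking a rough absorption coefficient of 15 per molar per centimetre near 260 nm, I get absorbances of 2, 6 and 10, while CD generally becomes unreliable around 2. Acetone absorbs much less near 216 nm, so the 10% sample may be readable there. At 50%, however, I would still estimate roughly one absorbance unit on top of protein and buffer, rising beyond the usable limit by around 230 nm.

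The detector therefore progressively loses the band's long-wavelength side and the region used to check its baseline. Noise and stray light can distort or flatten what remains, following the same order as the supposed unfolding. Subtracting a matched blank cannot recover light that never arrived.

I would draw no conclusion about secondary structure from this weakening alone, especially at 30 and 50%. I would inspect the absorbance and detector voltage, discard wavelengths beyond the instrument's limit, and repeat in a 0.1 mm or shorter cell with proportionally more protein. I would also measure soluble protein after centrifugation with an acetone-compatible assay, and base the solvent choice on laccase activity in each mixture.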